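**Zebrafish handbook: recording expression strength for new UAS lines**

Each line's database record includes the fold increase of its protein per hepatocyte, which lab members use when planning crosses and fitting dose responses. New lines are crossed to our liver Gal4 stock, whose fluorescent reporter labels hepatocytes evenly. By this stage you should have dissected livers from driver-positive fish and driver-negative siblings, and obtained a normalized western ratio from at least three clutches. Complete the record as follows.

1. Stain liver sections from both groups for the overexpressed protein, at the age used for blotting. This is essential because an evenly expressed reporter can coexist with patchy accumulation of another protein. How commonly that happens is unknown, so check each line.
2. Find hepatocytes with a nuclear counterstain and measure unsaturated signal minus background. Selecting by antibody signal would lose the negatives.
3. Compare the histograms. If all cells brighten together, record the western ratio, B. Otherwise, obtain each fish's fraction, f, above a threshold set from the siblings, since B alone would understate responders and overstate everyone else.
4. Record f alongside the responders' ratio, R = 1 + (B − 1)/f. For instance, B = 6 and f = 0.2 give 26. This presumes equal cell sizes and baselines, with negatives unchanged. Hidden weak expression biases R upward, and stray gut in the dissection biases it downward.
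5. Resample clutches, vary the threshold and compare R with the images to see how firm it is.
6. Fit dose responses using both populations, because averaging inputs distorts nonlinear outputs.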